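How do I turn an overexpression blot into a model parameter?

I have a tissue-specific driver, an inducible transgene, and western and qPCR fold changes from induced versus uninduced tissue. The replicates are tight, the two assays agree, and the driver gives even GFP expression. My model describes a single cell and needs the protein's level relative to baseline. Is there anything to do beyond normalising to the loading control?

Yes, find out what proportion of cells actually accumulate your protein. None of your checks tells you that. GFP reports on the driver, whereas your construct has its own transcription, translation and turnover. Both assays pool cells, so they can agree perfectly while most cells remain unchanged.

Stain the protein or its tag in induced and uninduced tissue prepared like your blot samples. Pick cells by an independent nuclear stain, or you will miss the dark ones, and measure intensity above background without saturation.

When everything rises together, use the protein ratio B as it stands. When only a subset rises, threshold against uninduced tissue to get its fraction f, then take R = 1 + (B − 1)/f for that subset. This presumes similar sizes and baselines, with the rest unchanged. If half respond, their increase is double what the blot suggests. Run the model for both groups and take the weighted mean of the outputs.

If you cannot stain, call B a tissue average and explore several values of f. The evidence for this problem is narrow and does not establish how often it happens.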